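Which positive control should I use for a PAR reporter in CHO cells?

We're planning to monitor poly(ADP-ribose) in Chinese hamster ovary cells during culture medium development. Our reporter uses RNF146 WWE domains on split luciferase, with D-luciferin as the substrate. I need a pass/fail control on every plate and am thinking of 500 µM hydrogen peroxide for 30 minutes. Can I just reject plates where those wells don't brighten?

Most people would reach for several hundred micromolar, then add more if the response looked weak. With this reporter, though, high peroxide can suppress luminescence, so you could reject good plates. In human U2OS cells suppression sets in above roughly 50 µM, but that number isn't established for CHO, so locate your own window.

Run vehicle and a twofold peroxide series from 3 to 400 µM, plus separate wells with 500 µM methyl methanesulfonate (MMS). Do the same in a matched line whose N-terminal luciferase fragment carries the nonbinding R163A WWE. After 30 minutes, exchange into medium with 150 µg/mL D-luciferin, wait four minutes and read. Calculate treated/vehicle within each line.

You want a dose that raises the sensor and leaves the mutant flat, which indicates PAR. Keep below any peak, or within the rising range if there's no downturn. If everything is flat, inhibit the PAR-degrading enzyme PARG and check both fragments' expression. Base your pass/fail rule on the selected peroxide dose, or on MMS if only that responds.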